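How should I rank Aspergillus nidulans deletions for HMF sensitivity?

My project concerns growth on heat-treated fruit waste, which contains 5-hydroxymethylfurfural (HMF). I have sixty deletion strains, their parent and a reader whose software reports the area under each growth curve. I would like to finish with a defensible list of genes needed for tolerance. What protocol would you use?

Screen all sixty on agar as well as in microplates, and reject none until both results are in. A fungal deletion can be plainly furfural-sensitive as a colony while its liquid curve looks normal, possibly because early absorbance says little about sustained hyphal extension. Support for this is limited and comes from Neurospora, so your paired screens will show whether it carries over to HMF.

1. Calibrate the parent separately in each format. The furfural series of 0, 15, 30 and 60 mM is a starting point that may need adjusting. Retain a moderate and a strong concentration, since either may reveal differences the other hides.

2. Use one carbon source throughout, because it affects tolerance.

3. Place equal inocula on agar with and without HMF, with three independent replicates and the parent in every batch. Measure radii across several days and wait for stalled colonies to recover. Write down when growth begins, then fit radius against time from there.

4. Work out each strain's treated rate divided by its untreated rate. Divide that by the same ratio for the parent. Results under one indicate sensitivity after allowing for general slowness.

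5. Meanwhile, read liquid cultures every 15 minutes for about 20 hours, longer if your parent needs it. Subtract matched blanks and initial absorbance. Lag delay is treated minus untreated time to detectable growth. Inhibition is 1 − (treated endpoint / untreated endpoint). Skip the software's area score, which merges two traits that can change independently.

6. Base thresholds on the spread of parental replicates. A reproducible defect on any one measure, in either format, counts as a hit.

7. Complement hits in the format where they appeared, and count germinated conidia at four and six hours, extending this if germination is slower. Try constitutive expression to see whether tolerance rises. Finally, retest on your fruit waste.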